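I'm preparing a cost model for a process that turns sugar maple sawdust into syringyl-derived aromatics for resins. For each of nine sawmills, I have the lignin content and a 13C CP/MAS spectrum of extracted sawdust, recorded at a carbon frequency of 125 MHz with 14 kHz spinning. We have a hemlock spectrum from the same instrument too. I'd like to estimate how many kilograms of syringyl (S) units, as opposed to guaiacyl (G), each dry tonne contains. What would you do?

Your inventory depends on the absolute S/G ratio, so obtain it by constrained peak fitting. It is tempting to treat hemlock as pure G and subtract it, but its shoulder near 153 ppm probably cancels part of the maple's S peak. You could identify the better mills that way, yet S/G would come out around half its proper size and every supply would be undervalued.

First, check your acquisition. At your field and spinning rate, S and G may not cross-polarize equally. Verify that they do, or record multiCP spectra.

Second, describe the band with pseudo-Voigt components at 153 ppm (S carbons 3 and 5) and at 148.5 and 146.5 ppm (G carbons 3 and 4), plus any adjacent signals that intrude. Begin at 90% Gaussian character. Borrow positions and widths from two-dimensional carbon correlation data on 13C-enriched wood if available. Otherwise, the hemlock and your most S-rich maple offer plausible, though unvalidated, widths.

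Third, optimize on a single representative sawdust, holding positions to about 0.1 ppm and letting widths and shapes relax modestly. Fix all of these, then fit the nine spectra by amplitude alone.

Fourth, use the areas to compute R = A(153) / [A(148.5) + A(146.5)]. This is S/G directly, since each unit supplies two carbons.

Fifth, redo the fitting from different starting values about seven times, covering Gaussian fractions from 90% to 10%. Keep the mean and standard deviation. Scatter of 0.1–0.2 is expected, but it does not capture systematic error.

Sixth, convert R to an approximate S mass fraction with 226R / (226R + 196), which uses nominal masses for the two units. Multiply by the kilograms of lignin per dry tonne. Process yield needs its own factor.

Finally, test the result before committing money, because the method was developed on poplar and labs have had uneven results. Look for systematic residuals in the richest and poorest sawdusts, and send several for HSQC NMR as a semi-quantitative cross-check. Avoid adjusting your values to match thioacidolysis, which counts only ether-linked units and tends to overstate S/G.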